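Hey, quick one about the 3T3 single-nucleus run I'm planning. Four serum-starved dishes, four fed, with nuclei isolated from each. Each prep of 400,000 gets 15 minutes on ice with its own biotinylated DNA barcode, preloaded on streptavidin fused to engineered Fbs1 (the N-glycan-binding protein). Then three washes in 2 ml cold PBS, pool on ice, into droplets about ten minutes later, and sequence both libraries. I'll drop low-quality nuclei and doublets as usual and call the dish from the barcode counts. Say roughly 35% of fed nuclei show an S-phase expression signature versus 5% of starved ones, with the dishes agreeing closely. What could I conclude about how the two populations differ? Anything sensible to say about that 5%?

The comparison depends on each nucleus keeping its dish label. Because the tag is non-covalent, some could detach after pooling and bind nuclei from another dish. Fed nuclei misread as starved would then create an apparent S-phase minority, and agreement between dishes would not expose this, since they all share one pool.

The size of the required error matters. If starved cultures had no S-phase nuclei, about one in seven nuclei called starved would have to be fed to produce 5%. Each would need to carry more of one particular wrong barcode than of its own. Biotin–streptavidin binding is effectively permanent over this interval, and although the Fbs1–glycan bond is weaker, multivalent attachment favours retention. Three washes remove most free tag, and the pool sits cold for only ten minutes. Any released tag is diluted and mixed among eight identities, giving low background rather than a convincing wrong call. Heavily mixed nuclei would mostly be discarded as doublets. Even a 1% misassignment rate would add only about 0.35 percentage points.

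A second concern is that an expression signature is an indirect measure of replication. Nuclear counts are sparse, and scoring thresholds can mislabel a few percent of nuclei. That could matter for the exact 5%, but cannot plausibly explain a 30-point gap between nuclei of comparable quality.

The supported conclusion is that fed cultures contain about seven times the proportion of nuclei running an S-phase programme, consistent with starvation driving most 3T3 cells into G0/G1. The 5% most likely reflects a small population still cycling, as is normal after serum withdrawal, with some contribution from borderline scores. Coordinated expression of genes such as Pcna, Rrm2 and the Mcm family would support that reading, and an EdU pulse would establish how many are actually synthesising DNA.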